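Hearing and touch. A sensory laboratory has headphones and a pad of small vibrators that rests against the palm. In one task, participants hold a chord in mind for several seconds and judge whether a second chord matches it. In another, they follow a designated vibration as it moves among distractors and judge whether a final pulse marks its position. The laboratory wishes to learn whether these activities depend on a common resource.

Most people would first play the chord, fill the delay with the touch task, and then test the chord. This makes only the auditory task span the other. Participants may give priority to the ongoing vibrations, so the loss lands on hearing and touch looks independent. The imbalance can persist with matched difficulty and no earlier response.

A fair test aligns the tasks. Sound the chord while designating the vibration, and let retention and following occupy the same interval. Deliver the comparison chord and the test pulse together. Only then signal which one judgement is wanted, choosing at random. Baseline blocks contain all the same stimulation, with one sense declared irrelevant.

Set each person's single-task accuracy near 75%, and collect about 250 judgements per task and load. Each cost is the single-task value of ln[p/(1−p)] minus its dual-task value, where p is the proportion correct. Two positive costs indicate mutual interference, possibly during encoding. This reasoning extends limited visual evidence, so use pilot trials to confirm that both simultaneous probes are perceptible.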